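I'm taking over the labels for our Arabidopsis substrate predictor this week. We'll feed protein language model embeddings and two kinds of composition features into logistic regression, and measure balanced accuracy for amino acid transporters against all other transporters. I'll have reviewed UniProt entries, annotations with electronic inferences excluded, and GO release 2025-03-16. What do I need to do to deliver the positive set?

My instinct is to fetch everything beneath GO:0015171 and trust the curation. But excluding electronic inferences does nothing to the hierarchy, and this version has a bad is_a link bringing in GO:0004970, the glutamate-gated ion channels. I would get AtGLR3.3 as a positive with no warning. It responds to glutamate by letting inorganic ions through, which isn't amino acid transport.

So the term list comes first. I'll write out GO:0015171 and its descendants and read each definition that supplies proteins, asking what actually crosses the membrane. GO:0004970 and its whole subtree come off the list, as does any other branch at odds with our class. That cut is the main job.

Then I'll join the remaining terms to direct annotations. I mustn't reuse a propagated export, where the channel could already be wearing the parent label. Proteins that depended entirely on the deleted subtree will drop out, and those with good support elsewhere will stay.

Afterwards I'll make a family and domain table and look up whatever surprises me. An uncommon domain earns a closer read, though it can't convict a protein.

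Could I use outlier detection? It does catch this channel. I would standardize our three feature sets separately, keep enough principal components for at least 95% of the variance, run an Isolation Forest, and flag anything anomalous in two or more. But it can flag correct labels too, and wholesale removal has mixed effects on accuracy. I'd read the annotations first and keep score-only deletions inside training folds.

I shouldn't promise better performance, since this one false label costs little. Nor can I assume the same picture for later releases or other species, where the extent isn't settled. When we update, I'll rebuild both ways from identical direct annotations and check that known carriers survive. Channels in either list will mean pruning, and survivors will mean checking the other term's links and their annotations.

This week I'll deliver the pruned, reviewed set.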